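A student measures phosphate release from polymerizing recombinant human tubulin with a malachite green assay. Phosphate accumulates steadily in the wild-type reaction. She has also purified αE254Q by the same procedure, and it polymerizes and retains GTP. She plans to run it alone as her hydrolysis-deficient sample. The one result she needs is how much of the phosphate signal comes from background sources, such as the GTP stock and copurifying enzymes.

Phosphate accumulates in these reactions because assembly brings glutamate 254 of one dimer's α-tubulin up to the GTP on the neighboring dimer's β-tubulin, triggering hydrolysis. Contaminating enzymes and degraded GTP add to the same signal.

**Question 1. When does using αE254Q alone lead to a wrong conclusion?**

It misleads when its lattice is taken to represent the shape or assembly behavior of the native GTP cap. The pure mutant polymerizes too eagerly, forms curved microtubules and probably shows only about half the cap's expansion. Such work calls for roughly 20% αE254Q with 80% αE254N, adjusted to wild-type growth speed and checked on other properties.

**Question 2. Does that concern affect this student's control?**

No, it does not. She wants only the background phosphate signal, so no property of the mutant lattice is being assigned to the cap. Her control must lack normal tubulin hydrolysis and have passed through the same purification. Pure αE254Q meets both requirements, and blending in a second inactive mutant would not improve the estimate.

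**Question 3. How should she carry out the measurement?**

She should exchange both proteins into the same phosphate-free buffer and prepare replicate reactions at equal protein concentration from one GTP stock. A third reaction should contain only buffer and GTP. After warming them together, she should quench aliquots at fixed times, remove precipitated protein and develop the color for an identical interval, because GTP slowly breaks down in acid.

She then converts absorbance to concentration with phosphate standards and fits the linear part of each time course. The protein-free reaction gives the reagent background, while the mutant's slope estimates the total background rate. Subtracting that slope from the wild-type slope estimates hydrolysis by tubulin. Contaminant levels can vary between purifications, so she should repeat the measurement with independent preparations.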